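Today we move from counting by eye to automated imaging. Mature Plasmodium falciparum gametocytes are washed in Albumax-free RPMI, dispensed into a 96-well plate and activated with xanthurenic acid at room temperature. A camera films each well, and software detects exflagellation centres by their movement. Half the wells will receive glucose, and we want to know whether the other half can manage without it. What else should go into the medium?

Put 0.1% human serum in every wash and every well. You may be tempted to omit serum because it contains glucose, but exflagellation then becomes erratic even with abundant sugar, and no camera can repair an unreliable positive control. The customary 10% brings about 500 µM glucose, enough to conceal the requirement. At 0.1%, you add only about 5 µM, against a half-maximal requirement near 100 µM. Expect full exflagellation with glucose and none without. These figures rest on one strain, so confirm both outcomes with your own serum before filling plates.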